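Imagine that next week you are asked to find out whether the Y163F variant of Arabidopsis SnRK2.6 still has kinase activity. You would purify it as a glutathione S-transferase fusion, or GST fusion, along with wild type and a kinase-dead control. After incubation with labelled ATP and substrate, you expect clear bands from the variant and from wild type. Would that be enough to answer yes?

It would, and the reason lies in which mutant you were given. Think of the activation-loop substitution in this same kinase, Y182F. That protein can look active when fused to maltose-binding protein and almost dead when fused to GST, even though wild type works both ways. We cannot assume that the tag itself is to blame. With a mutant like that, you treat it as impaired, put both fusions beside wild type in one experiment, and demand rescue in the plant before saying the residue is dispensable.

Now look at your assignment again. The substitution is at position 163, and Y163F is active as both fusions. You have also been asked only whether it retains activity, which requires no claim about what the residue does in a living plant. Cloning a second fusion would give you the same yes.

So use the single tag, load equal molar amounts, and confirm that the signal stands clearly above the kinase-dead lane. With those bands, report that GST-tagged Y163F retains kinase activity, and give its level relative to wild type.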